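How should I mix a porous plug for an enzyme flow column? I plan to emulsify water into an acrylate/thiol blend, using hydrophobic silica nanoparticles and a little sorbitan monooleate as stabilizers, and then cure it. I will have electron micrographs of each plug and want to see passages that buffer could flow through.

Start by keeping the surfactant out of the oil. Disperse only the silica, divide the water into three portions, and shake in two, one after the other. Then add the surfactant, diluted in monomer, and shake in the third.

That sequence is known from acrylate/thiol emulsions with fatty acid-coated hydroxyapatite and polyglycerol polyricinoleate, where it gives stability and, at moderate particle loads, connected pores. Preliminary observations there are that the obvious premix gives no stable emulsion, while surfactant added after all the water leaves sealed pores. Results differ between labs, and nobody should assume the effect carries over to your stabilizers.

So make three small plugs, adding surfactant before any water, before the last portion, or at the end. Match the dose, dilution and shaking. Watch for separation, then fracture the cured plugs and look for windows between pores, since a stable emulsion can cure into something buffer cannot enter.

If every stable plug is sealed, less silica or more surfactant is worth trying. Otherwise, build your column with the simplest sequence that stays stable and cures open.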